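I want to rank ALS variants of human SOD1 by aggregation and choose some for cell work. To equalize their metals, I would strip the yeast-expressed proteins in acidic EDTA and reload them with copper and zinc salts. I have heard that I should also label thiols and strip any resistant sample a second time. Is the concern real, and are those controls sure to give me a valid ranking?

Yes, the concern is real. That preparation removes most free cysteine labeling from wild-type SOD1, and the loss extends to one ALS mutant, possibly more. And yes, a maleimide-PEG gel shift detects it, whereas metal and activity assays do not. Reloaded protein has also been described as failing to aggregate where untreated protein does, although nobody can yet say that the cysteine change is responsible.

The controls help you interpret resistance, but a second stripping is not guaranteed to repair anything.

Measure labeling and occupancy for each variant as purified, stripped and reloaded. Where reloading adds resistance, dialyze extensively against 10 mM EDTA in 0.1 M sodium acetate, pH 3.8. Confirm metal loss, relabel, and repeat the same assay with that variant's original apo form as the positive control.

If aggregation and labeling both recover, credit the metals. If aggregation alone recovers, that conclusion covers only modified protein. If only the control aggregates, the preparation is lastingly altered. In either of those last two cases, choose your variants using as-purified proteins, with occupancy stated beside each rank.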